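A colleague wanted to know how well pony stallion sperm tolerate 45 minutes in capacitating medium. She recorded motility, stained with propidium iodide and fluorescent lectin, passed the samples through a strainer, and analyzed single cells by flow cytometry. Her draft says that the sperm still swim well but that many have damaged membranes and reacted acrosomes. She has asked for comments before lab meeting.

The damage may be largely a sampling artifact. Capacitating medium makes motile sperm adhere to each other, so both straining and gating preferentially remove healthy cells. That can depress membrane integrity by around 20–30 points while boosting total acrosome reaction. She should plot integrity against total motility, since a representative sample should not contain more swimmers than intact cells.

I recommend repeating the experiment with a parallel motility reading. She should expose one million sperm in 1 mL of Dulbecco's PBS to 1 µL of fixable red viability dye for half an hour, then fix with 2% paraformaldehyde. That order matters, because separating unfixed sperm would create real damage. After washing, she should use 1% Triton X-100 for ten minutes, rewash, and transfer to Accumax. Ten minutes with FITC-PSA, at about 37.5 µg/mL, will leave intact acrosomes bright for acquisition.

I would accept the new figures if integrity sits no more than about four points below motility. Support for this approach comes from few animals, so she should also confirm dispersal under the microscope.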